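An inhibitor that acts on two processes reports their combined effect under one name. Aminooxyacetate, for example, is aimed at a bacterial enzyme that produces hydrogen sulfide. It can nevertheless increase release of the gas, probably because chemically similar enzymes that use up sulfide are inhibited too.

Likewise, bafilomycin is aimed at lysosomes, to preserve proteins sent there for destruction. It disables the Golgi's acid pump as well, and over many hours probably holds some proteins back. Traffic to lysosomes then seems smaller than it is.

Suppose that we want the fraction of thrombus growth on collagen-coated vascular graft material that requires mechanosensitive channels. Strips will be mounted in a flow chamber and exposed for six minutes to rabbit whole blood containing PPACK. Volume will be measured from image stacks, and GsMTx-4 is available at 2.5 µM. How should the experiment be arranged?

Any fraction obtained by inhibition includes the drug's side actions, so we must ask which neighbour it affects, and in which direction. In human platelets, this concentration of GsMTx-4 removes about 40% of the calcium response of P2X1, an ATP receptor that encourages thrombus growth. Whereas both examples above conceal a contribution, here we should suspect exaggeration.

Begin with washed rabbit platelets protected by apyrase. Stimulate them with 10 µM α,β-methylene ATP, measure inhibition by GsMTx-4, and verify complete block by 1 µM NF449. Then perfuse matched strips with vehicle, GsMTx-4, NF449 and the combination. Derive the fraction by comparing the combination with NF449 alone, so that P2X1 is silent on both sides.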